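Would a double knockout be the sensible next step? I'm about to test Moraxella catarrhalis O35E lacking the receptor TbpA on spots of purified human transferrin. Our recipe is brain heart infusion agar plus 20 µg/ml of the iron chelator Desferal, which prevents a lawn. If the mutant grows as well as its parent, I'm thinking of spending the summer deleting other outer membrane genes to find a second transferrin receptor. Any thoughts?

Change the plates before you commit your summer. With that recipe, O35E lacking TbpA does grow like its parent, and the growth requires another iron transporter, CopB. That doesn't establish CopB as a transferrin receptor, since it might just be collecting iron that has come loose. At 30–50 µg/ml Desferal, the TbpA mutant shows no visible growth and the parent still grows fully.

Pour 10, 20, 30, 40 and 50 µg/ml. Spread each strain separately with 100 µl of unstarved log-phase culture at OD600 0.05. Spot 5 µl of 50 mg/ml iron-loaded, size-exclusion-purified transferrin next to buffer, and incubate overnight at 37°C in 5% CO2. Keep the concentrations where only the parent grows, and only on transferrin. Go up if the mutant persists and down if the parent fails.

Test any later knockouts at both ends of that window. O35E lacking just CopB grows weakly at 30 but fails at 40–50, so high chelator can make an accessory gene seem indispensable. Shelve the second-receptor search and run the series first.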